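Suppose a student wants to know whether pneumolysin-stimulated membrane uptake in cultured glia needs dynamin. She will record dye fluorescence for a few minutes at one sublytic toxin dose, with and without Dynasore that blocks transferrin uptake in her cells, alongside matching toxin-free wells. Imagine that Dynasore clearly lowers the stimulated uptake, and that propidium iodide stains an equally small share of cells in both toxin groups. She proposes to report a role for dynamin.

**1. When can an inhibitor give a misleading answer in this sort of assay?**

It can mislead when it makes toxin-treated cells suffer more damage. Chlorpromazine does this in glia at higher pneumolysin doses, where it also loses the inhibition it shows at a low dose. A failure to inhibit that comes with extra injury has to be retested with less toxin.

**2. Does her case have that problem?**

No. Uptake falls, and permeabilization is the same with toxin plus Dynasore as with toxin alone. That fits Dynasore's known behavior in short glial assays, where it reduces pneumolysin-induced uptake without altering acute permeabilization. Since her inhibitor is also validated against a known cargo, one sublytic dose is adequate.

**3. How should she analyze and report the data?**

She should proceed in the ordinary way, dividing each trace by its initial value and then by the corresponding toxin-free trace. For the doubly treated wells, that is Dynasore alone. She can then report, as proposed, that the result supports dynamin-dependent uptake at her toxin dose.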